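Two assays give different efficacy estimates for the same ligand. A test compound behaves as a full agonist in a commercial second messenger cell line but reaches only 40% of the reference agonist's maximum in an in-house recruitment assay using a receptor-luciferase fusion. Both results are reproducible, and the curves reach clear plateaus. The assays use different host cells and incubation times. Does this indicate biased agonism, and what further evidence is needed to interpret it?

Not by itself. The likeliest explanation is a partial agonist whose response is amplified in the second messenger assay. Commercial lines often have substantial receptor reserve, allowing a weak agonist to reach the system's maximum, whereas recruitment tracks receptor activation more directly. Different host cells, incubation times and the luciferase fusion could also contribute.

The quickest test is to reduce receptor reserve, using lower expression or an irreversible antagonist, and repeat the second messenger curves. If the compound's maximum falls before the reference's does, it has lower intrinsic efficacy in that pathway too. A mini-G recruitment or G protein BRET assay offers a less amplified alternative.

To establish bias, measure both pathways in the same host with the same receptor construct and matched expression. Check that the fusion signals like untagged receptor using full agonist concentration-response curves, since on some receptors a bulky C-terminal tag weakens signaling while leaving antagonist binding normal. Run time courses, since slow binding or desensitization can mimic bias. Include the reference, ideally the endogenous agonist, and a known partial agonist. Use antagonist and receptor-negative controls to exclude off-target signaling, and check for direct luciferase inhibition.

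Then calculate ΔΔlog(τ/KA) with the operational model, or ΔΔlog(Emax/EC50) if Hill slopes are near one, with confidence intervals from at least three independent experiments. A difference that persists across time points and an independent assay supports bias relative to that reference. Until then, report assay-dependent efficacy.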